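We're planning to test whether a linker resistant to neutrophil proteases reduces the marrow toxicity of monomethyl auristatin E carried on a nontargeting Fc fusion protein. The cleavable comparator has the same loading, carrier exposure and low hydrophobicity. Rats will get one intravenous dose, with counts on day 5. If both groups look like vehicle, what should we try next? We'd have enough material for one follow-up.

Best answer: Ask where day 5 came from. You have adopted a cutoff designed around a rapid effect, and at such a cutoff a gradual effect and a nonexistent one give the same reading. Biochemists meet this when small amounts of the enzyme ACF move defective DNA-packaging particles along DNA. The particles seem to stop midway for hours, probably through slow equilibration, and only sampling over days reveals that they keep going.

Your blank could likewise be an early view of something unfinished, and you might abandon a safer linker because of it. With antibody conjugates of this drug, first-week marrow injury appears mostly related to hydrophobicity, which you have kept low. Injury from protease cleavage seems to add up over repeated doses. Support for that distinction is modest, and for your carrier it remains a suspicion.

Spend the follow-up on continued dosing before trying a higher dose. Give the same amount on days 1, 8, 15 and 22, with five or six rats in each group, including vehicle. Count neutrophils and reticulocytes before the second and fourth doses and on day 29, then grade sternum and femur marrow. If resistance protects, the cleavable group should be the more depleted on days 22 to 29.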